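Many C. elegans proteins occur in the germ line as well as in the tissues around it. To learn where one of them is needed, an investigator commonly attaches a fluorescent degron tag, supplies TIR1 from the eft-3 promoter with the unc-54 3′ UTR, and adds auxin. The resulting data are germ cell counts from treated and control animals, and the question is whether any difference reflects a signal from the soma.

Counts from this nominally somatic driver can reflect protein loss in germ cells themselves, so they cannot locate the protein's action. Evidence is limited and varies among labs, so check your own target. Measure its germ cell fluorescence under your exact treatment and calculate (test − background)/(reference − background), with untagged driver animals as background and tagged animals lacking TIR1 as reference. Then compare germline-only depletion (sun-1p) with single-tissue depletion (ges-1p or lim-7p), measuring each likewise. Infer somatic action only where somatic depletion changes the counts and germline protein is preserved.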